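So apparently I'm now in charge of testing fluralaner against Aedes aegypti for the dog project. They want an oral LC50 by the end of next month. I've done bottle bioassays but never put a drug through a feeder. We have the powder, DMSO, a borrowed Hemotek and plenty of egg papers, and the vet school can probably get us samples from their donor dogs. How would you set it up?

I'd run one range-finder in spiked blood, then three definitive runs on separate batches. Start staggered hatches now, allowing two weeks to reach test age. Check the dogs' treatment histories first, because donors often receive fluralaner or related preventives, which can persist for months. Untreated defibrinated sheep blood is easier, unless the project needs the value in dog blood.

Make 10 mg/mL stock in DMSO and freeze aliquots. Dilute serially in DMSO, then add 5 µL per 5 mL of blood, keeping solvent at 0.1%. Try 1, 10, 30, 100, 300 and 1,000 ng/mL, plus solvent and blood-only controls. Expect an LC50 around tens of ng/mL, then bracket yours with six or seven concentrations 1.5-fold apart.

Use 40 females per concentration, four to seven days old and sugar-starved overnight with water. Feed for 30 minutes at 37°C through thinly stretched Parafilm. Practise with plain blood, adding 1 mM ATP if feeding is poor.

Keep only fully engorged females, on 10% sucrose at 27°C and 75% humidity. Score dead and moribund separately at 24, 48 and 72 hours, choosing your primary endpoint beforehand. Fit a probit or logit model with confidence intervals, allowing for batch and control mortality, and repeat runs where controls exceed 20%.

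Load controls first and give them dedicated reservoirs, since carryover can kill.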